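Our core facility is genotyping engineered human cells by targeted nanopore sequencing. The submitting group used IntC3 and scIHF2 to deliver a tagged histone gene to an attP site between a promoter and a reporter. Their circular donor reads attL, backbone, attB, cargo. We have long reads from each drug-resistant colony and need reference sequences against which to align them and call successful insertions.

The references follow from how the sequenced molecules arose. Each att site has two arms around a core, O: attP is POP′, attB is BOB′ and attL is BOP′. A crossover joins the left arm of each partner to the right arm of the other, and a single crossover with a circle inserts that whole circle. Three products follow.

1. Entry at attL gives POP′ + BOP′, so the locus reads promoter, attP, backbone, attB, cargo, attL, reporter.
2. Entry at attB gives POB′ + BOP′, so it reads promoter, attR, cargo, attL, backbone, attL, reporter.
3. Prior recombination within the donor releases a cargo circle, whose entry gives promoter, attR, cargo, attL, reporter.

Lambda's natural behavior points to the second or third product, but IntC3 favors the first. Make that your default reference, or genuine insertions may appear as clipped reads and be discarded as rearrangements. Add genomic flanks to all three and align against them together. Require both junctions, since the first and third share their downstream end.

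The default map also shows that a promoterless marker behind attB would be cut off from the pad promoter by the backbone. Suggest an independently driven marker, and never infer the route from survival or fluorescence.

Have candidates subcloned, then amplify and sequence both junctions, using promoter/backbone and far-cargo/reporter primers for the default product. Confirm internal order by PCR and copy number with a Southern fragment that includes flanking DNA. A group needing attB entry should drop attL, and one needing no backbone should perform and verify Cre or Flp removal.

Finally, a route with frequency p appears in all n independent clones with probability p^n. Setting this to 0.05 gives the one-sided 95% lower bound, 0.05^(1/n). Apply it when your clones agree, because the preference has little supporting evidence and needs retesting with other loci, integrases or cofactor conditions.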